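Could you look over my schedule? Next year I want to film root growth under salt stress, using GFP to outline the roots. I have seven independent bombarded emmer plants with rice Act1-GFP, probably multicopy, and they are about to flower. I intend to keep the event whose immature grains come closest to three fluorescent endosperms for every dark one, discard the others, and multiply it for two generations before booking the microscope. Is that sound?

Add one week before you discard anything. Your films need fluorescent roots, and in bombarded emmer of this kind a glowing endosperm can accompany a dark seedling, occasionally across an entire event. A perfect 3:1 count does not exclude that, so you could multiply a line you cannot film.

Keep all seven for now. At 20–25 days after anthesis, take embryos from about 30 fluorescent grains per event, plus a few dark grains and wild type. Germinate them aseptically and examine the seedlings, especially their roots, against the controls. If all 30 glow, you can be 95% confident that fewer than about one in ten will fail.

The mismatch is known from first-generation progeny, so look at roots again in each generation you multiply instead of assuming that the rate carries forward.

Drop any event whose fluorescent grains give mostly dark seedlings. One with a few failures is usable if you select seedling by seedling. For preference, multiply events with no failures, sorting their grain on endosperm and spot-checking the roots.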